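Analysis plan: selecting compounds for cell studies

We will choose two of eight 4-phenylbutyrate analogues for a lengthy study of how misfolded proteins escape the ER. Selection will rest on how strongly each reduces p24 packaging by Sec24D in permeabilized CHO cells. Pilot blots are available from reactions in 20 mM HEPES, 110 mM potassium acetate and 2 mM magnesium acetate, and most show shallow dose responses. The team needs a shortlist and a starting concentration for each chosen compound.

The shortlist will be based on new reactions in chloride buffer. Acetate can occupy the arginine cluster in the Sec24 B site that binds these compounds and p24 export signals. In the pilot reactions it may have lowered baseline capture and hidden useful activity, leading us to discard good analogues or choose excessive doses.

Under simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate). Because acetate's affinity is unknown, we cannot correct the pilot values by calculation.

Eligible data. Runs must use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. The final cell wash, resuspension and coat stocks must also be in chloride, and sodium must be equalized across doses with NaCl.

Reactions. Each 100 µL will contain cells with 25 µg protein, 2 µg Sar1, 2 µg Sec23/24D, 4 µg Sec13/31, 0.2 mM GTP, 1 mM ATP and an ATP-regenerating system. Incubation will last 10 minutes at 37°C. The parent drug will be titrated around 10 mM, where we expect it to roughly halve p24 packaging.

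Quality control. Ribophorin I and a coat-free reaction will report membrane integrity. Calnexin, BiP, GRP94 and ERp57 will not be grounds for exclusion, since blockade increases their packaging.

Endpoint. To allow for reduced vesicle yield, we will divide the p24 treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that these change together. Sec24D L750W will define full blockade, which should leave roughly a fifth to a quarter of corrected packaging.

Decision. The two analogues that reach half of the mutant's effect at the lowest concentrations will advance. Those concentrations will anchor dose finding in intact cells.

Sensitivity check. Since the size of acetate interference is unestablished, we will test the parent drug and vehicle in both anions at equal ionic strength.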